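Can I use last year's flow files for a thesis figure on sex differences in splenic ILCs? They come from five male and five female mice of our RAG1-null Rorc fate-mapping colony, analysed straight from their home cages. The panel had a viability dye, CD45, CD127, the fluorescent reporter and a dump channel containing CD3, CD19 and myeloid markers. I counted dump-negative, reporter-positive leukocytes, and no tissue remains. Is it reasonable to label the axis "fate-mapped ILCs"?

Yes, that label is fine, and you can use the counts unchanged. It would be unsafe in animals with an intact T cell compartment. There, reporter-marked T cells with little surface receptor slip past CD3 and TCRβ exclusion and can contribute around 40–80% of the events, so CD5-positive cells must be removed, ideally using a dedicated channel. A RAG1-null mouse cannot produce mature T cells, which removes that source of error. You need no CD5 stain or correction. Compare the sexes as planned and give the genotype in the legend.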